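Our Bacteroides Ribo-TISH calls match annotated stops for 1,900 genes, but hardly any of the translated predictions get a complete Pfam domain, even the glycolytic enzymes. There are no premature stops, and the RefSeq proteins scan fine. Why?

Most likely your predictions are missing their N termini. On bacterial data, Ribo-TISH often reports short fragments from internal, in-frame starts. That preserves the annotated stop and introduces no premature ones, but cuts into the domains. Matching stops only validates the frame, so you may have recovered far fewer than 1,900 genes.

Recount using coding coordinates, requiring gene and prediction to each cover 70% of the other, a practical cutoff:

`bedtools intersect -u -s -f 0.7 -r -a refseq_cds.bed -b predictions.bed | wc -l`

Repeat with -f 0.01 and -f 0.9. A steep drop from loose to strict points to fragments. To confirm, align a few, such as enolase and GAPDH, to RefSeq. If yours are exact C-terminal fragments, check whether the pipeline takes the start nearest the stop or keeps the wrong candidate when collapsing calls. Then inspect the evidence at annotated starts. A wrong P-site offset can miss real initiation peaks, so recalibrate from 3′ ends. Turn off any added Shine-Dalgarno scoring too, since Bacteroides largely lacks those motifs. With ordinary elongation data, Ribo-TISH's frame test locates bacterial starts poorly, so rerun with --longest, allowing alternative starts, and recount. If fragments persist, try a bacterial caller such as REPARATION or DeepRibo.

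If the coordinates give full-length ORFs, look at the export instead. Extract and translate them independently with table 11, and compare with the FASTA you scanned. If those sequences are identical to RefSeq, the scan is at fault, so run both sets together with hmmscan --cut_ga and the same coverage filter.

Meanwhile, keep the RefSeq starts for these genes, and change one only where reproducible initiation profiling or N-terminal peptides support it.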